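A tube of bacteria in tea-coloured wood hydrolysate can appear to contain fewer than no cells. The microbes lighten the broth, probably by breaking down some of its ingredients, and the lost colour outweighs the cloudiness they add. A sterile tube misses the change.

Materials scientists meet negative readings too, when using fluorescence to watch bonds form in silk and tissue-matrix gels. Adding enzyme and peroxide dims the matrix itself, perhaps by oxidizing it. In each case, something assumed to be a fixed backdrop moves during the measurement.

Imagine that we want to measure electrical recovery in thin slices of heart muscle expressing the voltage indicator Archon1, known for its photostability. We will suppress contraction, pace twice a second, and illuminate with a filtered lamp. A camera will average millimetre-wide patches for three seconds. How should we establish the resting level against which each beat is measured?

Those patches will contain light from the muscle as well as the indicator. Muscle is our broth or matrix, and illumination could be what changes it. If its glow declines, each beat will ride on a downward slope, and voltage will seem to return to rest too early. One difference helps: bacteria must be present to lighten their broth, but fading under a lamp should occur without pacing, so the same patch can serve as its own control.

Archon1's steadiness in single cells under a laser is no guide to lamp-lit tissue. In brain slices it can shed 4 to 5% in three seconds, more than other common indicators, probably because background fades. That evidence is slender, and heart needs its own check. Record quiet, unpaced sweeps with identical light and timing, subtract them from paced sweeps, and divide by resting fluorescence. The correction should flatten a separate unpaced sweep. Finally, image unlabelled muscle through the same filters to estimate its share of the drift.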